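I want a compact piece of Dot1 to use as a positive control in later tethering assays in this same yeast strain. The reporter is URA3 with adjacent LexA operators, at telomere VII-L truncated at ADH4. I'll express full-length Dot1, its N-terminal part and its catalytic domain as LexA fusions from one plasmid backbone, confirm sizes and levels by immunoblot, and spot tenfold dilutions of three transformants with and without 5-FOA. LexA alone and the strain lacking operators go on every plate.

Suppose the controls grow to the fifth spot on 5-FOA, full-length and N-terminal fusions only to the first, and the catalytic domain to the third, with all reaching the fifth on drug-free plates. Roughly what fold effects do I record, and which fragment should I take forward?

I'll follow the signal from plasmid to spot. Each fusion has to be made intact, bind the operators and relieve silencing, after which Ura3 converts 5-FOA into a toxic product. The colonies I count are therefore the cells left behind with URA3 still silent. The immunoblot covers fusions that are degraded or poorly made, and equal growth without drug shows that the missing colonies weren't lost to general toxicity or uneven loading.

Could the protein be acting somewhere other than the operators? Excess Dot1 can weaken silencing globally, but that would have to cost several spots to explain this result, and it would also show in the strain lacking operators. Provided that strain carries the corresponding fusions, its growth to the fifth spot dismisses the worry. LexA alone shows that occupying the operators isn't enough.

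I also wonder whether the effect is peculiar to truncated VII-L, since natural telomeres have different subtelomeric sequences and chromatin. That could matter for a claim about Dot1 at native chromosome ends. However, my positive control only has to work at this same reporter in this same strain, exactly where I'm testing it, so even a large difference elsewhere wouldn't change my choice.

That leaves the arithmetic. The fifth spot is four tenfold steps from the first and two from the third. These endpoints are only good to roughly an order of magnitude, and two fusions that both stop at the first spot needn't be exactly equal in strength.

I would record roughly a 10,000-fold drop in 5-FOA resistance for full-length Dot1 and the N-terminal part, and roughly a 100-fold drop for the catalytic domain, as changes in the resistant fraction rather than in URA3 transcription. I would take the N-terminal fragment forward, since it is compact and matches the full-length protein at this assay's resolution.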